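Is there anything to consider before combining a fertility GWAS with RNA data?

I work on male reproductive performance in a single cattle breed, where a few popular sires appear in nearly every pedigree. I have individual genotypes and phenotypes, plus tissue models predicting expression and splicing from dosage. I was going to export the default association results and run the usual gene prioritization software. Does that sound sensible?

Check for recessive loci first. Popular sires spread alleles that harm only homozygous descendants, and the default additive test captures less than a fifth of that signal at an allele frequency of 0.1.

Add two mixed-model scans, one contrasting reference homozygotes with everyone else and one doing the same for alternate homozygotes. Skip tests where that homozygote class is below about 0.5%. Build one file containing each variant's more significant result, with reference-homozygote effects multiplied by −1. If its peaks are stronger, use that file, without a P value cutoff, for both S-PrediXcan and coloc.abf. Loci better described additively should keep the default results.

This may look incompatible with dosage models, but it is a workable approximation. The weights describe how a haplotype changes RNA, while the z-scores describe whether that haplotype affects fertility. Include splicing as well as expression.

Experience with it is limited, and taking the better coding makes P values optimistic. Draw a QQ plot excluding the peaks, and accept significant genes only when PP.H4 exceeds 0.8.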